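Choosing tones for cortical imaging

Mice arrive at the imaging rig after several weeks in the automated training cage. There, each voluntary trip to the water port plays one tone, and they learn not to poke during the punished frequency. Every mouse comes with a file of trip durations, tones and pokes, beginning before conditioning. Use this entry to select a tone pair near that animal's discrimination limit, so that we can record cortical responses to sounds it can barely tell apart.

1. Plot preconditioning trip durations, with and without pokes. A sharp, early, pokeless peak probably reflects mice passing through. Scoring these trips as withholding inflates false alarms and thresholds, so you would image a pair that is too easy.
2. Fix a cutoff covering that peak, with almost no pokes below it. Choosing now keeps the results from influencing you. If no peak stands out, keep everything.
3. Remove shorter trips for both tones, poked or not, because selective removal biases the rates. Keep longer pokeless trips.
4. At each frequency difference, compute (pokeless trips + 0.5)/(trips + 1) for punished (H) and same-day safe (F) tones. The additions prevent infinite scores.
5. Find where d′ = z(H) − z(F) crosses 1, using the standard normal quantile z. Repeat at neighbouring cutoffs to check stability.
6. Record the unfiltered threshold too, because some quick exits are real avoidance. Suspect this when punished trips are removed more often, and distrust the filter if H plummets.
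7. Image pairs spanning both estimates, since neither is certain to be the true limit.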